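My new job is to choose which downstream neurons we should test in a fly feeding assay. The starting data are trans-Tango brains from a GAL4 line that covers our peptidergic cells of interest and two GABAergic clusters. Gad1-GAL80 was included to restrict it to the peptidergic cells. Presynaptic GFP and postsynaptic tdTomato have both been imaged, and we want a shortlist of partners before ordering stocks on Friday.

My shortlist depends on which cells supplied the signal. Either GABAergic cluster could escape repression despite expressing Gad1, and ranking every red cell would then send us after that cluster's partners. Both clusters remain possible sources until counterstained brains show their somata without GFP.

I will inventory the green somata brain by brain, account for any surviving cluster's known arbor, and provisionally give the remaining fibers to our cells. Shared paths stay unassigned. The partners I rank highest will be those that recur with independent, cleaner drivers whose labeling I have also inspected.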